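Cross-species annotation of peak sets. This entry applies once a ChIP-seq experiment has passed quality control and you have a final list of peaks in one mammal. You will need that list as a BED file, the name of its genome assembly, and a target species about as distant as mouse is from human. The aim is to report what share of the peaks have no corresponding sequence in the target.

Counting liftOver failures is customary, but it inflates that share because the chains miss alignable regions at any threshold.

1. Run liftOver with minMatch=0.1, to retain partial matches.
2. Query all peaks against an independently built multispecies alignment on matching assemblies, accepting one or more bases aligned to target bases. Sources with equal mapping rates can miss different peaks.
3. Call a peak non-alignable only when both fail, since either can supply a match.
4. Count the rescued peaks yourself. They may approach half of liftOver's failures, but that estimate rests on little evidence.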